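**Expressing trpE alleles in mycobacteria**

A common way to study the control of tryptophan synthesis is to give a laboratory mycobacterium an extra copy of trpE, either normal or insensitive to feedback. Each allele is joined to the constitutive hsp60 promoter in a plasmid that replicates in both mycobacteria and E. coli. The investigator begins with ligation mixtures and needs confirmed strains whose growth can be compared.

Desalt the feedback-insensitive ligations and electroporate them into the mycobacterium itself. Identify clones there by PCR across a vector-insert junction, and sequence the amplified promoter and insert.

The customary passage through DH5α may yield no correct variants even when the normal gene clones readily. The promoter functions in E. coli, where uncontrolled enzyme activity probably disturbs metabolism. Neither rich broth nor omission of the partner subunit guarantees protection. Documentation is sparse, so consider testing a small aliquot of each ligation in DH5α. Recovery of the normal allele alone suggests selection against the others.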